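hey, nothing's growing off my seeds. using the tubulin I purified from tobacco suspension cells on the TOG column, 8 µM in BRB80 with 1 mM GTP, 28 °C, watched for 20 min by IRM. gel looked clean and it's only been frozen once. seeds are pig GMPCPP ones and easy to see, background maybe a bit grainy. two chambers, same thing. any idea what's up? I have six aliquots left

My best guess is that you have less assembly-competent tubulin than you think, leaving you below the threshold for growth off seeds. A clean gel won't reveal inactive protein, and the graininess could be aggregates. Next most likely is carryover from the TOG elution, since residual ammonium sulfate or other salt can inhibit assembly. After that come old GTP, incorrect buffer pH or a chamber that's colder than its setting. Pig seeds should be fine with plant tubulin.

Before thawing any more, run pig tubulin at 12 to 15 µM with the same seeds, buffer and GTP at 28 °C. If that fails too, make fresh GTP and BRB80 (pH 6.8 to 6.9 with KOH), and measure the temperature at the coverslip, since an unheated objective can pull it down several degrees. Also check your prep notes. If the eluate wasn't thoroughly desalted, exchange the next aliquot into cold BRB80 with 0.1 mM GTP using a spin column.

Once the control grows, thaw one aliquot, spin at about 100,000 g for ten minutes at 4 °C, and measure protein before and after. Bradford is handy here because GTP inflates A280. A big loss points to aggregation. Run the supernatant as concentrated as you reasonably can, ideally 15 to 20 µM, at 30 °C in a well-blocked chamber with 0.1 mg/mL casein. If it grows, titrate down. Make kymographs, including from your existing movies, because short extensions are easy to miss when seeds and new growth look identical by IRM.

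If the seeds stay bare, use a second aliquot for a pelleting test with 1 mM GMPCPP in place of GTP, for 30 to 60 minutes at 30 °C. Look at the resuspended pellet by IRM, since aggregates pellet too. Filaments mean the protein can assemble and conditions need tuning. No filaments means I'd make a fresh prep, desalt immediately and test some before freezing, keeping your last four aliquots for comparison.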